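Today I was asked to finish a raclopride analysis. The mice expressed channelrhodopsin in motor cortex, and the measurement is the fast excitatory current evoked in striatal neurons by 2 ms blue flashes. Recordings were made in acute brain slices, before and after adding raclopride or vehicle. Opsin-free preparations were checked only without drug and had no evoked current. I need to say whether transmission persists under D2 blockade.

Would I need drugged opsin-free controls? They matter when a behaving animal can perceive the light, because a drug may change its reaction and mimic a surviving effect. These recordings come from slices, however. There are no eyes to see the flashes and no animal to rouse, so that route is absent.

I will proceed as usual, checking recording stability, measuring each cell's change in current amplitude, and comparing raclopride with vehicle. If a clear current remains at the normal synaptic latency, I will report that transmission persists at this concentration.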